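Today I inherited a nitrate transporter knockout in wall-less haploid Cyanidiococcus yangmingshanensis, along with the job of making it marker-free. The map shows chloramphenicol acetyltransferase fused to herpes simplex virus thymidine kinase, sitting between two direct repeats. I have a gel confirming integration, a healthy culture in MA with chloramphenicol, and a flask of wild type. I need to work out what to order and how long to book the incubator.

I could borrow ganciclovir from the Galdieria bench, but success in that genus does not carry over. My marker-bearing cells would barely slow down and would bury the recombinants. I'll order 5-fluoro-2′-deoxyuridine and use 10 µg/mL in MA without chloramphenicol, adding twofold steps because that dose comes from just one background. At day 7, I want the knockout mostly dead and wild type alive. I must keep the dead-looking flask, since outgrowth takes about 21 days. I'll book a month, then check clones by PCR and for chloramphenicol sensitivity.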